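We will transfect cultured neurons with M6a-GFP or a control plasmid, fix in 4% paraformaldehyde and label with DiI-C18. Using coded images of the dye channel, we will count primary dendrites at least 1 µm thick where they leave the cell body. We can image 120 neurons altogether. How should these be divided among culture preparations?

Scorer bias is the obvious concern, but the images are coded.

Replication cannot rescue a label that overlooks one form of its target. Antithrombin, for instance, binds only some 3-O-sulfated sugar motifs, making the others seem absent. DiI can likewise underfill M6a-induced tubules, selectively lowering counts and lengths. That requires those 100–200 nm tubules to be among the things counted. You are scoring thick dendritic trunks, for which DiI is a textbook label, so spend the effort on independent cultures.

1. Make four preparations, each split between both plasmids.
2. Fix and stain with DiI as drafted.
3. Score 15 transfected neurons per group in each preparation.
4. Compare the paired preparation means.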